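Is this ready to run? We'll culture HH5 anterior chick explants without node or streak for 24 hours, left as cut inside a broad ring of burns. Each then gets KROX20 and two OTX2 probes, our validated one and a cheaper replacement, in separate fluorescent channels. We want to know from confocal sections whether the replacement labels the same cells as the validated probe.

A split, growing tissue with space around it is liable to move, which misleads anyone inferring its original layout from its final one. In these explants the neural halves can collide and protrude back into the slot, putting OTX2 behind KROX20. Studies of marker order therefore need the edges pushed together and a close barrier all round.

Your comparison, however, is made within each cell. A displaced cell carries the targets of both probes with it, so even an inside-out brain can't make them agree or disagree. Several OTX2 patches just give you several places to look.

Run it as written, with the slot open and the broad ring. Image both OTX2 channels in the same optical sections, and count cells labelled by both probes or by only one.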